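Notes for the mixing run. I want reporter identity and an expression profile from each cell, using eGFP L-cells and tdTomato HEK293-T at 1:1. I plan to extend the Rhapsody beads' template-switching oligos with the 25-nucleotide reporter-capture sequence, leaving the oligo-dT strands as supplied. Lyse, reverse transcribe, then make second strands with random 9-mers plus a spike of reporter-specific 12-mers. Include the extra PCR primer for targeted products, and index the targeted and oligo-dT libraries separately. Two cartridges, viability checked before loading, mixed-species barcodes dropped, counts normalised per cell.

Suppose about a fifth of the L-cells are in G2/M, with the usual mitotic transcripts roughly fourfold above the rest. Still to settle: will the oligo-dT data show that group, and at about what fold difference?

Following a mitotic transcript from cell to count, the first place I could see it being lost is to your added sequences. At lysis it needs an oligo-dT strand, and the reporter-capture sequence sits on a separate population of strands. Provided the extension protects the dT from polymerase exonuclease activity, that capacity remains. The 25-mer will divert some reporter RNA, but has little reason to bind cyclin B1 or Top2a messages.

After reverse transcription, the cDNA needs a second strand. The 12-mers will misprime occasionally, but random 9-mers still have sites all along it. The extra PCR primer could draw some reagents toward targeted products, while separate indexing lets you set each library's read depth. Most molecules will be left behind somewhere along this route, but a transcript's recovery should be similar in G2/M and other L-cells, so those losses cancel in the ratio. Erasing the difference would require roughly fourfold worse recovery specifically in G2/M cells, and nothing here selects by phase.

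The last step is division by each cell's total. G2/M cells contain more RNA, so normalisation reports a transcript's share of the pool. If your fourfold means relative abundance, as expression differences usually do, it carries through. If it means copies per cell, roughly 1.5 times more total RNA would bring it to about 2.7-fold, as it would on unmodified beads.

So yes, the oligo-dT data should show about a fifth of the L-cells as a G2/M group, with mitotic transcripts roughly fourfold higher. Analyse the mouse cells separately, identify them with a multigene score including Ccnb1, Cdk1, Top2a and Ube2c, and calculate the ratio from pooled counts, since individual cells will have dropouts. Expect a graded boundary with late S phase. The plan can go ahead as written.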